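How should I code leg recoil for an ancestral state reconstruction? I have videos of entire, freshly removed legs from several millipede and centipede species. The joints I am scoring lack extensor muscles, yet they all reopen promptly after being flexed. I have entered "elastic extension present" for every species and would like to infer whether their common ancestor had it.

Rescore the character first, because you may have merged two mechanisms. A millipede's constricted coxa, the basal segment, appears to hold hemolymph in a severed leg, so flexion itself builds the pressure for extension. A stone centipede can move just as fast using an elastic membrane. Your videos would look alike either way.

For every species, film matched bends of fresh, relaxed legs in buffered saline. Start with the coxa intact, then remove it, then cut out a single joint with an open half-segment on either side. Where that joint still extends, slit its ventral membrane, preserving the dorsal hinge.

Code "probably local hydraulics" when losing the coxa slows recoil to seconds and the isolated joint stays bent. Code "probably membrane elasticity" when speed survives isolation but is lost after the slit. Leave the mechanism unknown for species tested only as whole legs.

Few animals underpin this distinction, so do not assign states by taxonomic group. Check pivotal species for dissection artifacts by measuring torque against angle under controlled pressure, and then run the reconstruction.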